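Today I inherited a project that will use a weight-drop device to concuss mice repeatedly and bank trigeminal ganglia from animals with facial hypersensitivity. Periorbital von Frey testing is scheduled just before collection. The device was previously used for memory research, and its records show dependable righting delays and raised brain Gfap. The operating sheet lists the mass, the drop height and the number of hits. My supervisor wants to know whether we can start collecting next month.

Mice can lose consciousness and mount a glial response without developing measurable facial allodynia, and the spot that is struck can make the difference. With CHIMERA, a piston device that lets the head rotate, I would expect lowered thresholds after hits over bregma and nearly normal ones after hits about 5 mm forward, despite similar righting delays. Our old records therefore cannot tell me whether I would be banking sensitized ganglia.

The sheet never says where the weight lands, so that is my first job. I will ink the striking surface, center it over bregma and write down the external landmarks that reproduce that position.

The evidence is slim and may not carry over to weight drop. I will check with sham, bregma and forward groups, keeping mass, height and hit count identical for the injured mice. Then I will estimate the threshold difference between sites with a confidence interval, and look at grimace around day five and trigeminal Egr1 around day seven.

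I will tell my supervisor that banking can start once a verified position gives us the phenotype.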